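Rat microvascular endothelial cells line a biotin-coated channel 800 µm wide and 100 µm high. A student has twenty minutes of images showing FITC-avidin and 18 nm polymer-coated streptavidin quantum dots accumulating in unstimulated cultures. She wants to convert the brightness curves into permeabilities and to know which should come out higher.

These dots appear to travel through cells, whereas avidin uses junctions, so size cannot rank them. At concentration C, tracer accumulates over area A at rate PAC, while the lumen holds CV. Dividing the captured signal's slope by the luminal signal therefore gives P = (dI/dt)(V/A)/I₀, with V/A about 44 µm here. P sums each route's local permeability times its share of the surface, and cell bodies dwarf junctions. Expect dots to reach roughly four times avidin. Evidence is limited, so look for diffuse deposits, and call P apparent until cell removal confirms capture.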